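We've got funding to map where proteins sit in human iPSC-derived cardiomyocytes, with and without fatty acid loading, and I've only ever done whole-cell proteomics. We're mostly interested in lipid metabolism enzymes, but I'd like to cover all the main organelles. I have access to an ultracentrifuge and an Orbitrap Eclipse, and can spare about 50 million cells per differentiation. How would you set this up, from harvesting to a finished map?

I'd use differential centrifugation with TMTpro, adapting LOPIT-DC, which resolves the main organelles from less material than a gradient. Split each differentiation into control and loaded halves, and run at least three differentiations.

1. Check purity by troponin T staining, aiming for 90%. Start with 200 µM oleate/palmitate on BSA for 24 hours against BSA alone, with carnitine in both, and confirm droplets by BODIPY.
2. Dissociate gently, wash in PBS and resuspend in 1 mL of cold 250 mM sucrose, 10 mM HEPES pH 7.4, 2 mM EDTA and 2 mM magnesium acetate with protease inhibitors. Don't freeze the cells.
3. Use a ball-bearing homogeniser or tight Dounce until 80 to 90% take up trypan blue, with nuclei intact. Clear unbroken cells at 200 × g for 5 minutes.
4. Pellet sequentially at 4 °C, using 1,000 and 3,000 × g for 10 minutes each, 5,000, 12,000 and 15,000 × g for 15 each, 30,000 for 20 and 120,000 for 45. Collect floating lipid droplets after each spin, and keep the final supernatant. After gentle lysis, these close steps can separate mitochondria from peroxisomes, probably because the larger mitochondria pellet sooner. You need that split, as both oxidise fatty acids.
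5. Dissolve fractions in SDS, digest 20 µg each by SP3 and label. Seven pellets, cytosol and floating material from both conditions fill one 18-plex. Control droplets will be scarce, so interpret that channel cautiously.
6. Separate into 12 to 24 high-pH fractions and run two-hour gradients with real-time search SPS-MS3, which limits ratio compression.
7. Sum-normalise profiles within each condition, curate about 20 or more markers per compartment where possible, and add a sarcomere class. Classify in pRoloc, test movement with BANDLE and confirm key hits by imaging.

Pilot one differentiation first, checking yields and blotting for mitochondrial, ER, peroxisomal, endosomal, lysosomal and droplet markers. Separation varies between cell types and labs, so confirm that TOMM20 and PMP70 have distinct profiles, and watch for peroxisomes tracking ER or endosomes. Myofibrils trap mitochondria in early pellets, so homogenise a little further if most sediment with them. If yields are low, use six fractions with label-free DIA, keeping the cuts that split mitochondria from peroxisomes. Save unfractionated lysate too, so you can distinguish enzyme induction from relocalisation.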